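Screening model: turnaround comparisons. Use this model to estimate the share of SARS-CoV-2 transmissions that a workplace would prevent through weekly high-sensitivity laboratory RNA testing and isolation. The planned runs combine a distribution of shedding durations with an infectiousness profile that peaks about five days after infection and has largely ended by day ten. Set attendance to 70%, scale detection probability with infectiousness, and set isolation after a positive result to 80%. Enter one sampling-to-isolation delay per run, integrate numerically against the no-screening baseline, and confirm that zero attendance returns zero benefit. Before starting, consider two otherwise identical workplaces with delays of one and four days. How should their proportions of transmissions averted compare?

Isolation prevents only the transmission still to come. Someone sampled at the day-five peak isolates on day six with a one-day delay, but on day nine with a four-day delay, when almost nothing remains. Attendance and adherence are shared by both workplaces.

Real RNA tests stay positive after infectiousness wanes, which this model omits. However, those late positives have almost no transmission left to prevent at either delay, so including them would barely change the comparison.

The one-day workplace should avert several times as much transmission, roughly 10–20% against a few percent with four days, with exact values depending on the profile used.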